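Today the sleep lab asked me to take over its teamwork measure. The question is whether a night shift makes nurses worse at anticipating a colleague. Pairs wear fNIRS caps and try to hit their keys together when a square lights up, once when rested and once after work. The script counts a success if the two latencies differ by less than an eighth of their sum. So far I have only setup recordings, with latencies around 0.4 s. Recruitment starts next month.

These latencies arise when two people see one signal and each run through much the same process of detecting it and moving a finger. Their presses can therefore coincide with no teamwork at all. Tiredness makes reactions more variable, so I could mistake poorer reacting for poorer anticipation.

My main job is to make immediate responding less attractive. With each latency RT in seconds from the square's onset, I'll define A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT from there upward. Success becomes |RT1 − RT2| < (A1 + A2)/8. At 0.4 s, the allowance drops from 100 ms to about 49 ms, and it rejoins the old rule almost seamlessly. Only the allowance changes, because shrinking the difference too would defeat the purpose.

Merely omitting speed from the briefing won't stop racing. Mine will read, "Aim to press together. Before every round, decide on your pace. Fast responses make success more difficult." I won't share the calculation or where it switches. I'll provide 5 s to plan and 6 s to respond, with deductions for jumping the signal or failing to press.

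The approach has only slight support, and other groups' experience is mixed, so it may not suit our nurses. I'll pilot racing pairs against coordinating pairs. Should racing succeed equally often, I'll lower the fast end of the curve and keep the join close.

In the analysis, I'll show latency distributions and raw differences next to successes, because simply waiting enlarges the allowance. I'll counterbalance session order, since scores may shift with practice. Nurses who never played together will supply artificial pairs, whose rescored performance real pairs should exceed and whose coherence I'll subtract. Finally, the slower trials will alter the task frequency, so the coherence band should come from the spectrum averaged over rested and tired sessions together.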